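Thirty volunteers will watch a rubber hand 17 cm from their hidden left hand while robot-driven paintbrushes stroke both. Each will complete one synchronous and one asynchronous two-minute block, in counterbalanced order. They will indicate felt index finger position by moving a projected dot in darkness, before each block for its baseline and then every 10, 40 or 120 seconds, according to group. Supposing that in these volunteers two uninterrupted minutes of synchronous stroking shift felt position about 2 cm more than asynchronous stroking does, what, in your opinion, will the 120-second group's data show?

We can walk through what a person in the 120-second group actually experiences and ask what else each step does. First comes the baseline, with a dot moved in darkness. That draws attention to the hidden finger and may carry a personal aiming bias, but it happens in both conditions and the bias largely subtracts out. Next come the rubber hand, brushes and robot. Seeing the hand can attract felt position by itself, and the brushes and motor noise can hold attention, but these also belong to the stroking whose effect we were given.

Then the light goes off for the measurement. Repeated darkness and probing could alter how drift develops, which matters for the 10- and 40-second groups. Here, though, the first probe after baseline comes when the two minutes are over, so it interrupts nothing. Drift could fade while the dot is being placed, but it generally outlasts the few seconds that a prompt setting takes.

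Finally, we have the changeover between blocks. Could the first leave something behind? Someone who starts with synchronous stroking might begin the second block with felt position still displaced. The fresh baseline accounts for that starting offset, and counterbalancing spreads general order effects across both conditions. An asymmetric carryover could survive both precautions, but it would act only on second blocks. To erase a 2 cm average effect, it would need to distort the difference by roughly 4 cm in the affected half of the group. That is implausible after two minutes of stroking, and moving the hand between blocks would reduce it further.

We should therefore expect the 120-second group to show about 2 cm more drift towards the rubber hand after synchronous than after asynchronous stroking, give or take the scatter of about ten people. Their blocks are the uninterrupted two minutes that the supposition describes.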